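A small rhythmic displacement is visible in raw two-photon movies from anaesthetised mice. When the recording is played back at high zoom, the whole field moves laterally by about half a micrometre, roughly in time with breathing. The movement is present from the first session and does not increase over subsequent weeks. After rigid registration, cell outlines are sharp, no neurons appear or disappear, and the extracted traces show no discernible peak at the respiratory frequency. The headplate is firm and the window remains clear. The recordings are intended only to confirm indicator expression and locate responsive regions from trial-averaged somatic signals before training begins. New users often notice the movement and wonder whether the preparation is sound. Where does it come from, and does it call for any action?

This is normal respiratory motion, and it calls for no action. Each breath changes pressure in the chest, which is transmitted through the veins and cerebrospinal fluid and shifts the brain slightly within the skull. Chest movement can also pull gently through the neck. A headplate holds the skull still, but some movement of the tissue remains even in an excellent preparation.

Half a micrometre is tiny beside a soma 10 to 15 µm across, and a lateral shift of the whole field is exactly what rigid registration corrects well. Sharp outlines, a constant set of neurons and no respiratory peak in the traces indicate that nothing significant is left over, including movement in depth. The recordings are more than adequate for confirming expression and locating responsive regions.

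It would only deserve another look if the movement grew to several micrometres, cells began passing in and out of focus, or the traces started following the breathing. In that case, check anaesthetic depth and body position first, since laboured breathing increases motion, and then the headplate and window.

Otherwise, carry on as planned. Showing new users the same clip before and after registration, with a scale bar, is an easy way to teach them what a sound preparation looks like.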